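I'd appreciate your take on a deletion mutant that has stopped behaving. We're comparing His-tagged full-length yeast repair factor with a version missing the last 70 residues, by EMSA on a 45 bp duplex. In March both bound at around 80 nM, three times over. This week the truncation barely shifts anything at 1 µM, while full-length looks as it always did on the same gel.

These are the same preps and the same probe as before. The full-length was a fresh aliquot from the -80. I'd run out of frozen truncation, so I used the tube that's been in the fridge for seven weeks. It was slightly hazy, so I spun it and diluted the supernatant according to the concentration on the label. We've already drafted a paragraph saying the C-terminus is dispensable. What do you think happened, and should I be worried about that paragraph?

Your truncation most likely aggregated in the fridge. The haze was probably protein, so spinning it out left less than the label says, and what remains may be partly inactive or degraded. Normal full-length binding on the same gel clears the probe and running conditions.

I wouldn't worry much about the paragraph, since three consistent experiments outweigh one from a cloudy tube. To settle it:

- Remeasure the supernatant and run it on SDS-PAGE beside a known amount of full-length. A faint band means lost protein, while smaller bands mean proteolysis. Plenty of intact protein would suggest soluble but inactive material.
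- Make a fresh truncation prep, finishing with SEC, and titrate both proteins from about 5 nM to 1 µM using freshly measured concentrations. This also gives you an independent prep for the paper.
- Snap-freeze single-use aliquots in about 10% glycerol, and retire the fridge tube.

If the new prep binds near 80 nM, record why this week's run was excluded and move on. Only if fresh, well-behaved protein binds weakly would I reopen the conclusion, starting with the identity of both truncation preps by intact mass.

Do word the claim as "dispensable for binding this duplex in vitro", since those 70 residues could still matter for stability or repair.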